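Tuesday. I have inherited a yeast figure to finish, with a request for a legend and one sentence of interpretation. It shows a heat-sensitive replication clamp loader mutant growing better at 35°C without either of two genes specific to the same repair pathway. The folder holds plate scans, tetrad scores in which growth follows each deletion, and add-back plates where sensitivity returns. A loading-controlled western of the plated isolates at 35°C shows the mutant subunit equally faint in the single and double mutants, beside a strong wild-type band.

Heat-sensitive mutants often fail because their protein disappears, and getting it back can be enough to restore growth. I would worry about that if I had only plates, even from duplicate isolates, since each could have picked up a suppressor.

Here, though, the very isolates that grew better still have a faint band at 35°C. They have not regained the subunit, and the crosses and add-backs tie their growth to the deletions. I can finish the figure as requested and write, "These results suggest that this repair pathway limits growth when the clamp loader is scarce."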